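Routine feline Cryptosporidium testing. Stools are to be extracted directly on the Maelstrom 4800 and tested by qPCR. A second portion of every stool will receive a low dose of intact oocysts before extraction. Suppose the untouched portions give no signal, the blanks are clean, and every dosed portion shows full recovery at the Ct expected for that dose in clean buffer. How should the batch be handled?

1. Read the dosed portions first. Direct cat extracts can delay this PCR by about six cycles and hide positives, which is when a chloroform:methanol wash deserves a pilot.
2. Confirm that recovery is complete and amplification is on time. Here both hold, and because these few oocysts went through extraction in the same stool, they show that extraction and PCR are both working.
3. Keep extracting directly, since there is no delay or loss for a wash to correct.
4. Report the untouched portions as Cryptosporidium not detected.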